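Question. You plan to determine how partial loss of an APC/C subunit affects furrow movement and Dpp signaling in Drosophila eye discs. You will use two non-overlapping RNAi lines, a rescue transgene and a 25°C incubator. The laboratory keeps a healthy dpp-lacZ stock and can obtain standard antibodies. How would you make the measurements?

Model answer. Off-target silencing is the familiar concern, but the independent lines and rescue already address it. The open choice is whether the readout will be present while the tissue is working. Any such readout can become part of the process. For example, a pipette used to load light-releasable calcium into a cell can slow the calcium spread being timed, probably because it keeps supplying a calcium-binding compound.

An inherited reporter likewise accompanies the disc throughout development, whereas antibodies arrive after fixation. The stock's health shows only that normal discs tolerate it. Depleted discs may not, and the subunit could then be wrongly declared necessary for starting the furrow at this level of depletion.

Indeed, dpp-lacZ can turn this progression defect into apparent initiation failure, by an unproven mechanism. I would classify the phenotype in reporter-free discs using Elav and morphology, and measure their signaling with phospho-Mad antibody. Before using the reporter, I would compare driver-only and knockdown siblings, each with and without it, recording furrow frequency, eye field area and the Elav-positive fraction. I would adopt it only if a knockdown that could still worsen does not.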